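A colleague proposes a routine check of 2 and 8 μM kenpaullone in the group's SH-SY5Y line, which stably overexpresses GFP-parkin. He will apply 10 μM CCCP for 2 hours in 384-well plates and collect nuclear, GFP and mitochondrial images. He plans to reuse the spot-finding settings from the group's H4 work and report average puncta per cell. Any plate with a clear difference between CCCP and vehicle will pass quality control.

The treatments are sound, but the analysis risks calling an active compound inactive. In this line, a plate can pass his quality check while the average count misses partial inhibition. The cells can pack parkin into one or two large puncta, and the best bet is that these survive inhibition in diminished form.

He should use relative intensity and total area, both of which detect kenpaullone under these conditions. The first is mean GFP within a cell's puncta divided by mean GFP elsewhere in its cytoplasm. The second is the combined area of those puncta. Cells with none get zero area and no intensity value, and their proportion should accompany the results.

Two checks determine how he proceeds. If overlays show that the H4 settings reject large clusters, he should raise the size ceiling, and otherwise he can leave it. He should then compare mitochondria in CCCP wells with and without drug. If their clustering differs, rearrangement may account for some of the signal change, and he should qualify his conclusion accordingly. If it looks alike, he should report a fall in intensity and area as inhibited recruitment.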